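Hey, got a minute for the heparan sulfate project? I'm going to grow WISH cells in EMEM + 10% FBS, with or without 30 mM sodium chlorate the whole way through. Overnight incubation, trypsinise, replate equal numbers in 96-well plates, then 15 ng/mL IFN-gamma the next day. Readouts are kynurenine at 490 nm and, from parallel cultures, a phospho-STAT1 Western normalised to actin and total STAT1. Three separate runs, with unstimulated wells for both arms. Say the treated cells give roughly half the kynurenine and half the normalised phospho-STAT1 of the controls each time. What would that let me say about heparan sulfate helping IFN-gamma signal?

You could say that blocking sulfation roughly halves the IFN-gamma response, which supports heparan sulfate helping the signal at or before STAT1 phosphorylation. I'd word it that way because chlorate limits the sulfate donor PAPS, so it reduces sulfation generally.

I did wonder whether a couple of days in chlorate could just be killing cells, but 30 mM is a usual working concentration that cultured lines generally tolerate. To explain your result, it would have to cause major losses, and replating equal numbers resets any difference from the first night. More importantly, having fewer cells could lower kynurenine per well, but it wouldn't halve phospho-STAT1 relative to both total STAT1 and actin. Toxicity is an unlikely explanation for the two falling together.

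The biology fits, too. IFN-gamma binds sulfated heparan sulfate through its basic C-terminus, and STAT1 induces IDO1, which drives kynurenine production. Subtract each arm's unstimulated background and report the treated-to-control ratios from the three runs as evidence that sulfation is needed for a full response.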